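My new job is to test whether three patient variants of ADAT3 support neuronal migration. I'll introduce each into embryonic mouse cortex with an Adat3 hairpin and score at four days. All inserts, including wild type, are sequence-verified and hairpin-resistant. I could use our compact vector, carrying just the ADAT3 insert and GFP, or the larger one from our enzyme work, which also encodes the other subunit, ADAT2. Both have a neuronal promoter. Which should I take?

Stray cloning mutations would be the first worry in a variant comparison, but sequencing has excluded them. The real difference is whether I deliver an entire complex or only a part. A part that depends on its neighbour for solubility can be useless when made out of proportion, however sound its sequence. With the compact vector I'd be counting on endogenous ADAT2, which probably can't stabilise the added ADAT3. Even wild type fails to rescue alone, so every variant would look dead, and I might decide that the hairpin was hitting some other gene.

I'll take the larger vector. ADAT2 has to be co-expressed despite never being knocked down, and an ADAT3-only failure wouldn't prove anything off-target. I'll begin with the wild-type pair, alongside each subunit separately, and find the lowest dose that restores control positioning. Only then will I test variants, with ADAT2 present and protein levels comparable. Because co-expression may conceal poor stability, I'll measure solubility and enzyme activity separately before calling any rescuing variant benign.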